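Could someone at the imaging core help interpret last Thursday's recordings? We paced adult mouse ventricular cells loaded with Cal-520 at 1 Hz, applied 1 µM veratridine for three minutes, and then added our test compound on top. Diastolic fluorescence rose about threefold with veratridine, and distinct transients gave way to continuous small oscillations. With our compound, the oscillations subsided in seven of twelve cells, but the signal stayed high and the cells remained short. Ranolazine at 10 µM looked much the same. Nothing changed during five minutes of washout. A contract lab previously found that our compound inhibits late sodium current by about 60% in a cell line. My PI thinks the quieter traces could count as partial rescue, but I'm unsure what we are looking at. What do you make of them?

Most likely, these cells are in calcium overload and contracture from too much veratridine, so I wouldn't call this rescue. Paced cells gain sodium with every beat, impairing calcium extrusion, so tens of nanomolar can be enough to trigger extra beats. At 1 µM, expect irreversible overload, with oscillations fading as cells deteriorate. Since ranolazine also failed, your compound hasn't had a fair test.

1. Titrate veratridine from about 20 nM, seeking extra transients between stimuli in cells that still relax. Go lower if they progressively shorten, or up in small steps if they stay regular. If the window is too narrow, try 1 to 10 nM ATX-II.
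2. Pretreat for ten minutes with compound, ranolazine or vehicle, since blocking sodium entry prevents overload more readily than it reverses it.
3. Repeat Thursday's protocol with vehicle replacing your compound. Similar quieting would undermine the rescue interpretation.

Count a cell as rescued only if extra transients decrease, diastolic calcium falls, it relengthens and it follows each stimulus.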